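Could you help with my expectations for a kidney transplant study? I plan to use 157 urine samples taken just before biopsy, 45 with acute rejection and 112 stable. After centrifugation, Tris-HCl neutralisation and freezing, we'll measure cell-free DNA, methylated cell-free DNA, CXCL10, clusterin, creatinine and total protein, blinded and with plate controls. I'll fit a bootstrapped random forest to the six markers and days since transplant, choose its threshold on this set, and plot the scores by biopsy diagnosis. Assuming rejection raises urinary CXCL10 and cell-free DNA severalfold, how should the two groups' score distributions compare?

If this score later disappointed despite clean plate controls, the likeliest cause would be scoring the same samples that trained the forest. Assay blinding cannot detect that, and deep trees can separate even random labels almost perfectly. Bootstrapping protects you only if each sample is scored by trees that never saw it. Some optimism is therefore very likely, and choosing the threshold here adds to it. However, for the group difference to vanish, the markers would have to carry almost no information. Severalfold rises in two of them, with 45 rejection cases, make that unlikely.

Urine concentration could also blur those rises, since it varies severalfold itself. Creatinine lets the model partly compensate, so I would expect wider distributions with the shift preserved.

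Rejection scores should be clearly higher, with most stable samples clustered near the bottom. Scores from the training fit will probably show little or no overlap, which will overstate diagnostic accuracy. Plot out-of-bag or cross-validated scores as well, keeping any repeat samples from a patient together. Those should retain a clear shift, with some mild rejections and inflamed stable grafts overlapping. Treat sensitivity and specificity at your chosen threshold as provisional until tested on new patients.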